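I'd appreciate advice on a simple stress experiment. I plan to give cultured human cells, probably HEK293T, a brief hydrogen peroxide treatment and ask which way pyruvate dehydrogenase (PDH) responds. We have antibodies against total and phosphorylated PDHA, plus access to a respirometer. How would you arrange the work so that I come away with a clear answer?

Build it around an enzyme assay, because both of your tools can give the wrong direction. Peroxide-treated HEK293T cells lose inhibitory PDHA phosphate and consume more oxygen, yet their PDH slows down. Reversible oxidation of three cysteines in another subunit, DLAT, inhibits it regardless of phosphorylation. Experience with this is mixed across labs, so treat your first run as a local test.

Grow treated and untreated cultures at matched density. Use the exposure you care about, with 400 µM peroxide for 1 hour as a reference. Blot part of each sample and make a mitochondrial lysate from another part. In that lysate, record the NADH formation that depends on pyruvate. Include 0.2 mM GNE-140, since lactate dehydrogenase would otherwise consume the NADH.

Allow several hours for a parallel PEG exchange, which converts reversibly oxidized cysteines into shifted bands on a DLAT immunoblot.

Then compare directions. Where rate and phosphorylation move oppositely, you can keep using the antibody for those conditions. Where the rate drops and phosphorylation is lower or level, report the rate and examine the DLAT shifts.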